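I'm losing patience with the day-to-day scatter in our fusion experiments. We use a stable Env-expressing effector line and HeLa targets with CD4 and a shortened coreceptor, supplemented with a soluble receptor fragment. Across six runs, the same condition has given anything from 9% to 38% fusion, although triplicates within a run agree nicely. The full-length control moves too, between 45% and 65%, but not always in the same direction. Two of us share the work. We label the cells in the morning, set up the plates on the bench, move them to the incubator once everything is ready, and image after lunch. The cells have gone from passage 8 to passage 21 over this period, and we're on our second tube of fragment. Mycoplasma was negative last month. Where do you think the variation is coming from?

I'd look first at the time the plates spend on the bench. Cells mixed at room temperature can bind CD4 and begin recruiting coreceptor without fusing, so "once everything is ready" is really a preincubation of variable length and temperature. Fragment-assisted fusion is likely to respond to that differently from the full-length control, and every well on a plate shares the same history, which fits your tight triplicates. "After lunch" adds a second uncontrolled interval, especially if the slower rescue is still climbing when the control has levelled off.

Prepare everything first, add the fragment as you mix the cells, and start a timer. If yours is N-terminally truncated CCR5 with a sulfated peptide, receptor engagement appears to take hours and to need bound peptide, so adding it at different points would also cause scatter. Use a set preincubation at the warmest temperature that prevents fusion (for that system, two hours at about 27°C, or 18°C for the full-length control), followed by exactly two hours at 37°C with the fragment still present. Warm the plate on a metal block kept in the incubator, then stop by chilling or fixing. To confirm the cause, hold separate plates from one cell preparation on the bench for 0, 30 and 120 minutes, giving each the same time at 37°C.

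Next comes the fragment, because a dose below saturation turns small differences in concentration or activity into large ones in fusion. Compare both tubes at three doses if any of the first remains, and switch to single-use aliquots from one stock.

Third is cell drift, as falling Env or coreceptor expression would hurt the weak rescue more than the control. Compare your current cells with an early thaw by flow cytometry and fusion, then stay within about ten passages, harvesting at consistent confluence.

Before any of this, plot the six results by date, tube and operator, using image timestamps to recover what timing you can. A trend suggests the cells, a step suggests the fragment, and a split by person suggests handling or scoring. If scatter persists, run parallel plates together and score each other's images blind. Include a fixed fragment dose as your reference in every run, since the full-length control clearly won't correct for this variation.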